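Anyone wanting to freeze an aphid in mid-meal would expect to do best by pouring liquid nitrogen straight onto it. The aim is to see which leaf cell its mouthparts have reached. But the stream tends to knock the insect away, mouthparts and all, so it is better to pour on the leaf's other face. The step that makes an observation possible can also dislodge its subject.

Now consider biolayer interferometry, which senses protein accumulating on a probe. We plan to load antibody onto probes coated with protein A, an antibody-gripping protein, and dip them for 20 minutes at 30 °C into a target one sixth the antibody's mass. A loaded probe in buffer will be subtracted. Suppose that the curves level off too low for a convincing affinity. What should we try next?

Here too, the subject must hang on through the procedure, or its signal goes with it. The antibody is our aphid, protein A the leaf, and the target the nitrogen. The likeness stops at the force involved, because some antibodies let go faster on binding their target, for reasons still unproven. Shielding is no use when that encounter is what we came to measure.

The buffer probe never experiences this extra loss. Since the antibody is so much heavier, modest shedding can offset continued binding and produce a low plateau. Simply adding more target could make matters worse.

The next experiment should instead follow equally loaded probes for up to two hours in the highest target concentration, an unrelated protein and buffer, with an unrelated antibody also dipped in target. If only the matching pair's raw signal falls faster than the buffer probe's, bond the antibody covalently to amine-reactive probes and measure its affinity there.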